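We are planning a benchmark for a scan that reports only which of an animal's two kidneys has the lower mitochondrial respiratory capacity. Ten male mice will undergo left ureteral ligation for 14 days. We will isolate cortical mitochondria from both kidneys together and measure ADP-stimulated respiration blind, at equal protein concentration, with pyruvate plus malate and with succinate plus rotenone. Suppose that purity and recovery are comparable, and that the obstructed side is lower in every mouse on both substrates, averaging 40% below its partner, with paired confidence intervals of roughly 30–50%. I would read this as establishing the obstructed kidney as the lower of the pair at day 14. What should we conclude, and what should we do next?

The claim here is only about order within a pair, so I should ask what could reverse that order.

Ligation also changes the partner kidney, which takes on extra work and grows. If its respiration rises, part of the 40% gap reflects compensation. That would matter for a claim about loss relative to healthy tissue, but the scan only names the lower side, and the lower side is the same whichever kidney moved. Sham animals would not change that answer.

Could isolation manufacture the difference? Fibrotic tissue might release fewer mitochondria or more contaminating protein, but purity and recovery are stipulated to be comparable. Injured mitochondria might suffer more during homogenisation, which could enlarge the gap, yet I find it implausible that this disguises a truly superior kidney in all ten mice. Processing both sides together and measuring blind deals with timing and expectation. Rotenone deliberately blocks complex I, so agreement with succinate tells me the result is not peculiar to pyruvate handling or that complex.

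Equal protein loading does remove information about mitochondrial abundance, and cortex is not the entire organ. Could the obstructed kidney make up the deficit elsewhere? It would need about two thirds more mitochondrial material just to draw level. From what is known of this model, two weeks of obstruction causes tubular atrophy and mitochondrial loss, with severe medullary damage too. Scaling up to the organ should therefore widen the gap.

Ligation also makes the kidney swollen and poorly perfused, and it is always the left one. A scan could pick that side without sensing respiration. That limits what later agreement would prove about the scan's mechanism, but it does not make the reference ranking wrong, and a scan choosing the right kidney would still have failed.

On the supposed results, I am confident that the obstructed kidney is the lower of the pair at day 14. I would accept that as the benchmark, add nothing to the respiration experiment, and go on to score the scan's day 14 calls against it.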